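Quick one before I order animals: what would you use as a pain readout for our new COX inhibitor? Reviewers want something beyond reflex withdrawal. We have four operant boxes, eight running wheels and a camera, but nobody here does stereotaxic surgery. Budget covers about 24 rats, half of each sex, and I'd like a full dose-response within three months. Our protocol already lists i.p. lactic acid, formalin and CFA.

I'd use wheel running depressed by i.p. lactic acid. It needs no surgery and little training, acid-depressed behavior generally responds well to NSAIDs, and sedation can't pass for analgesia because the drug has to restore activity.

Run three mixed-sex squads of eight for 30 to 60 minutes daily, at fixed times in the dark phase. Allow two to three weeks for stable baselines, and set a minimum running criterion beforehand. Pilot 0.56 to 1.8% acid at 1 ml/kg, given immediately before the session, aiming for about 50% depression with next-day recovery. Females may need less acid than males, though the evidence is mixed and may not apply to running, so check each sex in the pilot. If they need different concentrations, analyze them separately.

Then test weekly in a Latin square: vehicle, four half-log doses of your compound, and ketoprofen at 1 mg/kg s.c. as the positive control. Start with a 30 minute pretreatment unless your kinetics suggest otherwise. Include saline and top-dose-alone sessions on intervening days. That takes about eleven weeks, provided your protocol permits repeated acid injections.

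Express results as a percentage of each rat's previous-day baseline, since females usually run more and vary with their cycle.

If running is too erratic, use food-reinforced responding in your operant boxes, which is steadier but needs food restriction and more training. CFA-depressed running is better if reviewers want sustained inflammation, though it recovers within days and suits a crossover poorly.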